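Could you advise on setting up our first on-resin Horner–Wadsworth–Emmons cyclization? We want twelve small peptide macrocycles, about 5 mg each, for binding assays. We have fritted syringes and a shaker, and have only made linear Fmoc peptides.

I'd put the phosphonate on the N-terminus, unmask a side-chain aldehyde just before closure, and cyclize with lithium bromide and triethylamine. Your syringes and shaker will do, but take one representative peptide all the way through before starting twelve.

Use Rink amide TentaGel at about 0.2 mmol/g to limit dimerization. Allow 0.1 mmol per compound, since a 10% overall yield then gives 7 mg at a molecular weight of 700. After normal Fmoc assembly, couple diethylphosphonoacetic acid with DIC/Oxyma, using 4 equivalents each, until the Kaiser test is negative.

The aldehyde is the awkward part. Incorporate a trityl-protected side-chain alcohol, such as homoserine, and expose it with repeated short washes of 1% TFA and 5% triisopropylsilane in dichloromethane. Wash, then oxidize with about 3 equivalents of Dess-Martin periodinane for one to two hours. Avoid methionine and cysteine, and use Boc-protected tryptophan. An acetal-protected aldehyde is better for oxidation-sensitive peptides, provided your linker survives its deprotection.

Wash thoroughly, then shake overnight at room temperature with 10 equivalents each of lithium bromide and triethylamine in dry THF. Dry the salt under vacuum with heating first, as it is very hygroscopic. Expect mainly the E alkene.

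Monitor by cleaving a few milligrams of resin for LC-MS, looking for a loss of 154 from the aldehyde precursor. Remaining alcohol calls for repeat oxidation. Remaining aldehyde calls for fresh reagents, then lithium chloride with DBU, watching for epimers. If dimer dominates, lower the loading or build in a turn-inducing residue. The fallback is closure in solution at about 1 mM.

For a stubborn ring, a TFA-labile 2,4-dimethoxybenzyl group may help the ends meet. Add it to the N-terminus by reductive amination before phosphonoacetylation. Keep it off any amide beside the aldehyde, where it can block closure, probably by crowding. The benefit is uncertain for your rings, so test one peptide with and without it.

Cleave with 95:5 TFA and water, omitting thiols, which can add to the new alkene. Purify by HPLC and confirm the geometry from the vinyl coupling of about 15 to 16 Hz. Keep DTT out of the binding buffers too, where the protein allows.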